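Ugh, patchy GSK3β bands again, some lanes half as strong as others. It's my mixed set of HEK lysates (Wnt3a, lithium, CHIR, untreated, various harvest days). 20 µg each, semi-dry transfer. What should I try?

Check the Ponceau first, restaining the membrane if you can. Assuming this is total GSK3β, I'd suspect transfer or loading, unless the weak lanes are just the CHIR ones.

1. If the Ponceau has pale patches crossing lanes, it's the semi-dry transfer. Equilibrate the gel for 10 minutes, soak the papers fully, roll out bubbles and clean the plates. If it persists, go wet at 100 V for an hour.
2. If whole lanes are pale, it's loading, which is easy to get wrong across harvest days. Clear the lysates and remeasure them all in one BCA assay. Replace any that look degraded.
3. If the Ponceau is even, suspect antibody coverage. Use enough to keep the membrane moving freely overnight at 4 °C, and spread the detection reagent evenly.
4. If only the CHIR lanes are weak and loading is even, it may be real, since a day or two of CHIR can lower total GSK3β in some cells. Check whether your HEKs do this against same-day DMSO controls.

If it's still unclear, run the same samples twice on one gel in different orders. Weakness that follows the sample is the lysate, while weakness that follows position is the blot.

If your antibody is against phospho-Ser9, the differences may be real. Lithium raises that signal, CHIR and Wnt3a don't reliably do so, and feeding and confluence shift it. In that case, harvest a matched set on one day with phosphatase inhibitors, and normalise phospho and total separately to the Ponceau before taking their ratio.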